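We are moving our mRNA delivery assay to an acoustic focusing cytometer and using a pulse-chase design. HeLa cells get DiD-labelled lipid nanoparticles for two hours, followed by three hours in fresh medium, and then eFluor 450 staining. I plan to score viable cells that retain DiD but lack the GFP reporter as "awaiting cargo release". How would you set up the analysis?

Start by locating those cells on a scatter plot beside an untreated sample. Lower forward scatter suggests particle-induced damage, which can leave uptake looking normal while expression is nearly absent. Your dye might call half of these cells viable, although this has been seen under only one staining condition.

Test yours against propidium iodide plus Annexin V on unfixed, pulsed cells, since that combination picks up virtually the entire damaged group. Score shifted, stain-positive cells separately as damaged. Consider pending release only where scatter is normal and both stains are negative.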